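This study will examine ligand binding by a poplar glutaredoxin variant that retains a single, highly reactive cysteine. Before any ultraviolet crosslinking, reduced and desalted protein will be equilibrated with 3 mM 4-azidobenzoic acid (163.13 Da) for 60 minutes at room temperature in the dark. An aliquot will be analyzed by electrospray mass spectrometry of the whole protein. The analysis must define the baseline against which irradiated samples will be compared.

A reactive thiol will meet millimolar aryl azide, so darkness does not guarantee an unmodified baseline. The thiol can displace nitrogen and form a sulfenamide without light or catalyst. We will search dark spectra for parent, adduct at +135.12 Da (163.13 − 28.01), and sulfur loss at −32.06 Da, deconvoluting below the parent mass. The adduct has the same mass as a photocrosslink and could otherwise be credited to irradiation. Because evidence for other protein–azide pairs is limited, a dark time course with vehicle-only and thiol-blocked controls will establish the extent.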